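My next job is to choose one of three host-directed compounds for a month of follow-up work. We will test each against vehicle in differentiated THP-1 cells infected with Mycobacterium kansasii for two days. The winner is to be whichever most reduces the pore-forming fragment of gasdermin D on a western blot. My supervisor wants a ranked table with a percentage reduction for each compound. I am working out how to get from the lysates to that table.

Rank the compounds on the band that co-migrates with an LPS plus nigericin reference on the same gel. THP-1 cells infected with M. kansasii give a GSDMD doublet at 30–32 kDa, and only the upper band lines up with the canonical fragment. One box around everything near 30 kDa would mix two signals, and I could pick a different winner as a result. A second antibody won't help, since both bands are GSDMD.

These are my steps.

1. I'll make the reference by treating differentiated THP-1 cells with 100 ng/mL LPS for 4 hours, followed by 20 µM nigericin for 30 minutes.
2. Each 12% Bis-Tris gel will carry that reference, matched uninfected cells, infected cells with vehicle, and all three treatments.
3. I'll locate the matching band on each blot afresh. If the pair has merged, I'll rerun the samples.
4. On an unsaturated image, I'll measure each band separately, subtract background and divide by the loading control.
5. I'll calculate percentage reduction as 100 × (1 − treated/vehicle), using the matching band.
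6. I'll list the other band as unassigned, then repeat the calculation with both summed to see whether the order changes.

Suppose vehicle gave 50 units in each band, and a compound left 50 in the upper and 10 in the lower. The sum would show a 40% reduction although the matching band hadn't changed. I couldn't dismiss that drop either. The lower band might be canonical fragment that was later trimmed, and its ability to form pores is unresolved.

Less cleavage also wouldn't demonstrate protection from pyroptosis. With M. tuberculosis, THP-1 cells show the fragment, yet the GSDMD inhibitor disulfiram doesn't reduce their death. Any claim about death needs its own experiment.

I'll head the table "Reduction in canonical GSDMD fragment", nominate the top compound on that measure, and state whether the unassigned band would alter the choice.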